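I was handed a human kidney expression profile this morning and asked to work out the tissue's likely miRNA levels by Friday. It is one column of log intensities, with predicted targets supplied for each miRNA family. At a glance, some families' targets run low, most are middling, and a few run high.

I'm tempted to call those last families the rarest, but miRNAs with raised targets aren't detectably scarcer than those with unshifted ones. Both may already be too sparse to repress anything measurably. High sets also tend to have long, GC-poor 3′UTRs, so I could be seeing gene properties. I'll check both features.

I'll test each family only for lowered expression against all expressed predicted targets, using one-sided Wilcoxon and Welch tests. Supported families go down as probably abundant. The middling and high ones get one shared label, "no detected repression," with no abundance ranking.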